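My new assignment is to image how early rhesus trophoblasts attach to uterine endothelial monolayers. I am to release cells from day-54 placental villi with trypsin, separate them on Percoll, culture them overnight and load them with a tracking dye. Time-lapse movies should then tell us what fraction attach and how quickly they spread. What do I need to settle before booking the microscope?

I will be scoring every dyed cell as a trophoblast, so the movies depend on which digests I keep.

My instinct is to stop after a few rounds to avoid stroma. With these villi, that gains nothing, since vimentin-only stromal cells sit near 1% in both early and late pools after Percoll and plating. Worse, rounds 1–3 give only about 40% cytokeratin 7 (CK7)-positive, vimentin-negative cells, with roughly half carrying both markers. Those could be trophoblasts too, but I would not know whose attachment I was timing. Rounds 4–8 give over 90% of the cells I want.

So I need eight digests of minced, PBS-washed villi at 37 °C, drawing off the supernatant each time. The first two stand still for 10 min each, in 0.1% and then 0.2% trypsin. The other six get 0.2% for 30 min each with agitation.

CK7 alone would hide the mixture, so I will stain a spare collagen-coated well for CK7, vimentin and nuclei at 24 h. Only pooled rounds 4–8 will go onto the endothelium.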